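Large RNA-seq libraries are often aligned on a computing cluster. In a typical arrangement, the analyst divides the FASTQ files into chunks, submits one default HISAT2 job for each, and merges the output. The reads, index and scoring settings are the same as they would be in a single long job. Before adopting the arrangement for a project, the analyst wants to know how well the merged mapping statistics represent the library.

The statistics depend partly on how the library was divided. HISAT2 remembers splice sites found in earlier reads and applies them to later ones, so every chunk builds its own, smaller set of junctions. One might expect this to leave more reads ambiguous. However, learned junctions appear mainly to reveal additional places where a read fits. When a chunk misses those places, it reports an otherwise multimapped read as unique.

For human paired-end data in roughly 8 to 32 chunks, expect secondary alignments to fall by around a tenth and unique reads to rise by one or two percent. Total alignments fall slightly, and alignment rate rises by less than a tenth of a percentage point. Single-end shifts are roughly half as large or somewhat less.

A pipeline is assessed as follows.

1. Count the independent aligner processes, remembering that a node may host several. Do not extrapolate linearly, since four times as many processes tends to give less than twice the shift.
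2. Favor a few multithreaded processes, such as one per processor socket, and divide all samples alike.
3. Align a representative sample whole, then at the smallest and largest chunk counts planned.
4. For unique reads and secondary alignments, calculate 100 × (merged − unsplit) / unsplit. This is the central check, because alignment rate conceals the change.
5. Match unique reads by name and mate, count those whose chromosome or position differs, and compare mismatch rates. A fraction of a percent may move, and mismatches may rise slightly, so extra unique reads should not be taken as better accuracy.
6. Investigate any reversed or much larger shift.

These expectations rest on limited evidence, and the mechanism has not been tested directly. Depth, read length and annotation may alter them. They should not be assumed for other aligners or when junction learning is disabled.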